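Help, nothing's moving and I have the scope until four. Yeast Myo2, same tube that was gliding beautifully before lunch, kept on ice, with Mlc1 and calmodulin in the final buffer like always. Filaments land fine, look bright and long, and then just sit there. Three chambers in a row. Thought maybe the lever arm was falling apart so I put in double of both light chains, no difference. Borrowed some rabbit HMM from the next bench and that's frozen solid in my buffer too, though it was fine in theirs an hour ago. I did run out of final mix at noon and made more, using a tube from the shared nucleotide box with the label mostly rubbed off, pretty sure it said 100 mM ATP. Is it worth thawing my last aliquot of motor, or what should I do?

Don't thaw it. Two good motors stalling in your new mix points to rigor from missing ATP. That tube was probably ADP or another nucleotide.

1. Borrow clearly labeled ATP and some of your neighbor's working buffer.
2. Remake the final mix from scratch with 2 mM ATP, about 4 mM MgCl2 and your usual light chains. Don't spike the old mix, since ADP or an analog would compete.
3. Flush three or four volumes through your latest chamber. Filaments should move within a minute. If not, try a fresh chamber.
4. If that fails, try their buffer plus your light chains. If it works, collect your data with it and check your other stocks later, magnesium first.

Pull the mystery tube from the shared box, too.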